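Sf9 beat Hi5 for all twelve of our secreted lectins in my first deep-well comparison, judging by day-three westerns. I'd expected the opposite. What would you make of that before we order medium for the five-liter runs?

I'd hold the order for one flask comparison. Sf9 can win, but twelve out of twelve makes me suspect the screen handicapped Hi5. The likely reasons, in order, are these:

1. Hi5 ran short of oxygen or settled. They are larger and more demanding, especially once infected, and can sink at speeds that suit healthy Sf9. Look for sediment immediately after stopping the shaker. In 2-mL round U-bottom wells on a 3-mm orbit, use about 1,200 rpm for both lines. Otherwise, or if Hi5 still lag, try square wells, reduce the volume and infect at about 1 × 10^6/mL.
2. Day three was too late. Hi5 often peak earlier, then lyse and release proteases. Low viability or clipped bands would favor harvesting at 48 hours.
3. The Hi5 were in poor condition or poorly infected. Look for daily doubling beforehand, then swelling and arrest. Thaw fresh cells or raise the MOI accordingly.

Take three representative lectins into both lines, using 25 mL in 125-mL flasks at an MOI of about 2, with some of each mixture in your original block. Sample at 48, 72 and 96 hours. Blot equal supernatant volumes, plus pellets to catch retained protein, and check the best samples on a sugar resin, since westerns also detect inactive lectin.

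If Hi5 recover only in flasks, the block conditions were responsible. If Sf9 still match or beat them at each line's best harvest, order Sf9 medium. Should you have to order today, Sf9 is the safer choice because it already secretes all twelve.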